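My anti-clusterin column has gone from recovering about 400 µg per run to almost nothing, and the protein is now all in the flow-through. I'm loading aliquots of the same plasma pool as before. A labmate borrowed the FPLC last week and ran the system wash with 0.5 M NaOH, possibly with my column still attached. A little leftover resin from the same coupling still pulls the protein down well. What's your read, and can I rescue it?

The NaOH most likely denatured your antibody, and if so, the column is beyond rescue. The working leftover resin shows that the coupling and plasma are fine, and 0.5 M NaOH can destroy antibody binding within minutes.

1. Check last week's FPLC log for the column valve position and pressure trace, which should show whether the column was in line.
2. Wash with 10 to 20 column volumes of fresh PBS, confirm the outlet pH is about 7.4, and try one small load by syringe. This also bypasses any valve error or wrong buffer left in the lines.
3. If that fails, test 20 to 50 µL of the column resin beside the same amount of leftover resin in a pull-down. If only the leftover binds, replace the resin. If both bind, suspect channelling and repack.

For the replacement, repeat your original coupling with fresh resin and antibody, since refolding is unlikely to restore useful capacity. Meanwhile, use the leftover resin in batch mode for small preps. Freeze your flow-throughs at −80 °C, as you can recover the clusterin later, provided they weren't alkaline.

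Store the new column off the instrument at 4 °C in PBS with 0.02% azide, labelled "No NaOH".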